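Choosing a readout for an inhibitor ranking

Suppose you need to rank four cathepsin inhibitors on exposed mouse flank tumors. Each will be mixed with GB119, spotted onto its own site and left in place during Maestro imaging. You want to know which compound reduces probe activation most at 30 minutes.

GB119 activated on tumor differs from intact probe in spectrum as well as brightness, going by the one unquantified example available. A single spectrum could therefore mistake leftover probe for uninhibited activity.

Collect autofluorescence-subtracted references for intact probe (tube and just-spotted skin, never inhibited tumor) and activated probe (uninhibited tumor at about 30 minutes). Unmix these with tissue and stage, and rank by activated signal. Include a 100-fold excess of GB111-NH2 as a control.

Refit without the intact component. If values barely change, use one spectrum with baseline subtraction. Otherwise, retain both.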